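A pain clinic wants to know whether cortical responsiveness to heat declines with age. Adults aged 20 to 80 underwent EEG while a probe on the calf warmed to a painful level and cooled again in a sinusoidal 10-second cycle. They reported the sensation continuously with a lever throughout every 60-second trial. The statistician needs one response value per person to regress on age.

At each multiple k of 0.1 Hz, the Fourier coefficient is

X(k) = sensory(k) + transient(k) + rating(k) + noise(k).

Rating can contribute substantially at k = 2 and 3 but little at k = 1. If lever handling changes with age, a harmonic sum can therefore acquire an age slope without any sensory change. Hence keep only k = 1, unless harmonics persist in added lever-free runs and are estimated there.

Recurring transients also reach k = 1, so inspect and subtract them first. With a high-pass no higher than 0.02 Hz, smooth each trial s0 with a 0.5-second moving mean to give s1. Median filter that over 2 seconds, then apply a Gaussian of 1-second full width at half maximum, giving s2. Transform s0 − s1 + s2.

Neighboring bins estimate the noise. With L as trial-averaged log power at predefined central electrodes, the value becomes L(0.1) − [L(0.1 − 1/60) + L(0.1 + 1/60)]/2.

Regress it on age only if values exceed zero across people and intertrial phase coherence exceeds chance. The assumption that rating(1) is small has limited support, so the slope remains provisional until checked without the lever.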